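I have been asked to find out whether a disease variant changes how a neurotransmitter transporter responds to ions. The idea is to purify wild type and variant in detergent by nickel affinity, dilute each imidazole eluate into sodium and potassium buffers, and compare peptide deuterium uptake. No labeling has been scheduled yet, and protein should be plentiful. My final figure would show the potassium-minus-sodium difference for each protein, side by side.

This figure rests on two subtractions, and I am assuming that the elution buffer drops out of both. For detergent-solubilized human serotonin transporter, it fails to drop out of the first. Samples with imidazole show higher uptake in several regions in potassium, yet almost none of that increase in sodium. I should be prepared for something similar in my protein.

The second subtraction is no guarantee either. The variant might respond differently to the leftovers, and I would call that altered ion sensing. More replicates would only make the wrong number more precise.

So I need four dialyzed samples: each protein in sodium buffer and each in potassium buffer, with detergent and timing matched. I'll label them in triplicate at three times, calculate each protein's ion difference, and compare those against the propagated replicate error. I won't blacklist any regions, since true and spurious increases can share the same peptides.

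With protein to spare and no data to repeat, the precaution costs little. Dialysis goes into the protocol, and I'll claim a variant effect only from those four samples.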